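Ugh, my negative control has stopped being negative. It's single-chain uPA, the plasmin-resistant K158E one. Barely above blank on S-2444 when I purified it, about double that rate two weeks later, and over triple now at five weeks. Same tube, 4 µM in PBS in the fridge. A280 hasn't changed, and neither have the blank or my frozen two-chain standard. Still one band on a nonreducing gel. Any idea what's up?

My best bet is that a little has autoactivated to two-chain uPA in the fridge. K158E blocks plasmin, but uPA itself appears to cut slowly after residue 158 even when it's glutamate, exposing the normal activating N terminus. Single-chain uPA has well under 1% of the two-chain activity on S-2444, so converting 1% or less could triple your rate. A280 wouldn't change, and the disulfide-linked chains still run as one band without reduction.

The other candidates are a trace protease from purification, either activating uPA or cleaving S-2444 itself, or microbial growth in the PBS. I'd check in this order:

1. Run a reducing gel beside your two-chain standard and any frozen original material. Look for chains matching the standard's, around 30 to 36 and 20 to 24 kDa. Use a western or silver stain, since Coomassie could easily miss this much, and spike in 1% standard in one lane to prove you could see it.

2. Repeat the assay with a uPA-blocking antibody, and separately with aprotinin, which inhibits plasmin and trypsin far more strongly than uPA. Loss of activity with the antibody points to uPA, while loss with about 1 µM aprotinin points to a contaminant.

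3. Spin the tube to look for a pellet, and streak a little on agar. Discard it if anything grows.

Whichever it is, retire this tube as your negative control. Use an early frozen aliquot or make a fresh batch, passing it over benzamidine-Sepharose and keeping the flow-through to remove two-chain uPA and many trypsin-like contaminants. Then add 10 mM benzamidine to curb self-cleavage, sterile-filter, snap-freeze single-use aliquots and store at -80 °C. Before each session, remove the benzamidine by size exclusion and assay at once. Long-term protection isn't certain, so track the rate against day one.

If activity still creeps up, store an identically purified, catalytically dead S356A version beside yours, both without inhibitor. Cleavage of yours alone points to autoactivation. If both are cut, add a cation exchange step to remove the contaminant.

If you must rescue this material, treat it with Glu-Gly-Arg chloromethyl ketone, desalt thoroughly and store it as above. Check that a spike of two-chain standard keeps its full activity in the assay, because either inhibitor, if left over, would make the control look misleadingly clean.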